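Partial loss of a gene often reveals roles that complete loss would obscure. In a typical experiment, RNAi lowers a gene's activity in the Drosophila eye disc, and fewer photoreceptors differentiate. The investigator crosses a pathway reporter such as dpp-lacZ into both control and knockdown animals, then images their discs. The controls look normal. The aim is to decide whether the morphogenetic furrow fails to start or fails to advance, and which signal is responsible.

First compare the knockdown with and without the reporter. Healthy tissue can absorb a disturbance that pushes weakened tissue past a threshold, so normal controls cannot show that a reporter is neutral. Even with normal total staining, dpp-lacZ can turn poor furrow progression into apparent initiation failure. Its extra regulatory DNA might dilute Dpp autoactivation, but this is untested, and insertion or background effects are possible. How often reporters interfere is unknown.

1. Raise four genotypes at one temperature, preferably as siblings: driver alone, driver with reporter, driver with RNAi, and driver with both. Check whether the reporter duplicates regulatory DNA or disrupts a gene.

2. Using Elav and morphology, record the fraction of discs with a furrow, eye field area, and Elav-positive area divided by eye field area.

3. If the knockdown's effect depends on the reporter, treat that chromosome as a modifier before proposing any mechanism. If severity is equal and has room to worsen, the reporter is reasonable to use under those conditions.

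4. Classify the defect in reporter-free discs. Posterior medial photoreceptors establish initiation, while lagging edges suggest poor reinitiation along the lateral margins. Weakening the knockdown at 18°C can expose this pattern.

5. Stain reporter-free discs for phospho-Mad to measure Dpp activity. If it is unchanged, examine the opposing Wingless pathway, testing any new reporter likewise.

6. Test growth and death explanations, even for a cell-cycle gene. Ask whether disc size and mitotic counts track severity, and block apoptosis with P35. Differentiation can fail independently of growth, although this separation may hold only for partial depletion.

7. Confirm the reporter-free phenotype with an independent RNAi and a rescue transgene.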